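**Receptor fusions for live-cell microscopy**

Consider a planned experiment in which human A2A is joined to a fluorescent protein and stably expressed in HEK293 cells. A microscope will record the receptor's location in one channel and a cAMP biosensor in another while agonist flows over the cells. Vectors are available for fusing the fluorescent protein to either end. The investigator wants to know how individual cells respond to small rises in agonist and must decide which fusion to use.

Start with the N-terminal fusion, and test it against untagged A2A over a full range of agonist concentrations. Use the same biosensor for both, and select cells with similar surface receptor levels, because abundance itself influences potency. Fit the half-maximal concentration for each, repeating the measurement with independent clones.

The reason comes from purification tags. In stable HEK293 lines, A2A bearing a roughly 20 kDa protein G/streptavidin-binding peptide cassette on its tail requires about 20 to 30 times more agonist than A2A bearing it at the N-terminus. Antagonist binding remains tight and the maximal cAMP response is comparable. A large biosensor signal after a saturating pulse therefore cannot show that a fusion will detect small rises in agonist. Neither can a brightly outlined cell.

It is not established that fluorescent proteins behave like this cassette, so the curves decide the matter. Displacement to higher concentrations beyond the spread of repeats and clones indicates impaired signalling. Begin imaging with a fusion whose curve stays within that spread.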